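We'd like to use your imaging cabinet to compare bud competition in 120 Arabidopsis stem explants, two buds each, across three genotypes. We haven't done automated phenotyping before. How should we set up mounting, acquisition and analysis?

Start with a 12-explant pilot, then run three batches of 40, with genotypes balanced and positions randomised.

Mount decapitated segments with matched buds under 2 mm in foil-sealed tubes of ATS medium, both buds side-on to the camera against a matt background. Keep them humid and away from fans, and check liquid levels daily.

Image hourly for 10 to 12 days (longer for slow lines) at about 21 °C under 16-hour days, with fixed focus and exposure, a scale bar and at least 10 pixels per millimetre. Use the pilot to check capacity, condensation and leaves hiding buds.

Extract lengths with PlantCV, checking against Fiji tracings, or trace daily frames manually if overlap defeats it. Compare activation time, growth rate and, in active explants, the longer bud's share of total length, treating batch as a block. Plot both buds over time before reading similar lengths as weak competition, since a dominant branch can stop and the other catch up.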